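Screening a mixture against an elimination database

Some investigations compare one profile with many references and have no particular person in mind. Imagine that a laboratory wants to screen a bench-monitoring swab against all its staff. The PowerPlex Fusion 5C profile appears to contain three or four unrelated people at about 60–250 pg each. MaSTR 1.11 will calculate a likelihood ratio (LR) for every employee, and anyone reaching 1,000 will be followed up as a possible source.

Apply the threshold to the Overall LR, despite its "sub-sub-source" label. A screen uses the same calculation as a single comparison and shares its weakness. If the model contains one more person than the mixture does, employees who left no DNA obtain Simple ("sub-source") LRs ranging from about ten thousand into the tens of billions, comfortably past the threshold. On Overall they remain near 1 or below it.

Before screening, analyse a known mixture at its real count and at one more, and compare many simulated non-contributors. A calibrated LR lets no more than about one in a thousand of them reach 1,000.

Next, screen the swab under both three and four contributors. Using only the smaller number risks missing real sources, because an undercount of one, with no known donor, sends most minor or equal donors below 1 on Overall. Whether repeat screening improves decisions on unknown mixtures has yet to be shown.

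Follow up employees whose Overall LR reaches the threshold, and state explicitly when it does so under only one count.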